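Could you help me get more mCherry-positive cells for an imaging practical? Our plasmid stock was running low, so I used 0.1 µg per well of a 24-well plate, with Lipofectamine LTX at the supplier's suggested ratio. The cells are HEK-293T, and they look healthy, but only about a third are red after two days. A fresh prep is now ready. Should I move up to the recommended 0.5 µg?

Your cells are HEK-293T, which barely express the DNA-sensing proteins cGAS, STING and IFI16. That makes your plan a sensible one.

Raising the dose can backfire in lines such as PC-3, which take up abundant plasmid and respond by making interferon. In those cells, cutting DNA sharply while leaving the lipid alone can increase the positive fraction, probably by easing defenses against expression. Your line largely lacks that pathway, so there is little reason to expect the same benefit. You most likely supplied too little complex.

Seed the cells so that they are about 70 to 80% confluent on the day. Check the concentration and purity of the new prep, then use 0.5 µg per well and increase the lipid with it, as the supplier directs. Try two or three lipid volumes within the recommended range, and leave one well untransfected to set the background. Look at red fluorescence and cell health after one and two days. If expression remains poor, run a trusted reporter alongside yours and test the culture for mycoplasma.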